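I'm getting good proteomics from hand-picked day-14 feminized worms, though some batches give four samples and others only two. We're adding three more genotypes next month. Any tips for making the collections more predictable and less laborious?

Your yield probably varies with losses before day 14. Unmated fog-2 females can lose over half their number to vulval rupture over a lifetime, though this varies between labs and may differ in your strains. Count ruptured, bagged and missing worms in one batch, alongside small pilots of the new genotypes run through day 14.

- Size batches from your worst recovery. At 40%, start 2.5 times the worms you need.
- Check for progeny on adult day 2, which reveals stray males or incomplete feminization.
- Keep lawns central and plentiful, adding palmitic acid rings only if worms climb the walls.
- Replace transfers with gentle washes over a 40 µm strainer, then pick off dead and ruptured animals at harvest. Compare against hand-picked samples before switching.
- Freeze equal-count aliquots, with every genotype in each batch.

If rupture dominates, start more worms or harvest all genotypes earlier, since unequal losses leave you comparing differently selected survivors.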